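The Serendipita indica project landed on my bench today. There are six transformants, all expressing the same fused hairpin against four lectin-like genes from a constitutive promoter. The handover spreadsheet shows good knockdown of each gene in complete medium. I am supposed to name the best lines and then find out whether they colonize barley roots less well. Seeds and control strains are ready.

What I actually need is knockdown inside barley. Genes that look silenced in this spreadsheet could be back to normal there, or higher. That is poorly tested in beneficial fungi, so I'll measure it before discarding anything.

I'll put all six on seedlings beside wild type and empty vector, harvesting triplicates early and after establishment. For each gene I'll run qPCR outside the hairpin region, normalize to stable fungus-only references, and divide by wild type from equally old roots. A line makes my list only when each of the four stays down.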